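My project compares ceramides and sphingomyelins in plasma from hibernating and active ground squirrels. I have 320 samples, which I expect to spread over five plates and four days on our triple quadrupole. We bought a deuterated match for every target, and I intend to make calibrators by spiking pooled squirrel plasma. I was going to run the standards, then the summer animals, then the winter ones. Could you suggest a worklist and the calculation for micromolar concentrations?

The biggest change is to repeat the full set of standards on all five plates and read each animal from the set nearest in injection time. Matched deuterated standards correct a great deal, yet sphingolipid area ratios can still creep over four days. With your proposed order, a 20% gain in slope would appear as a 20% effect of hibernation.

Build the worklist by shuffling summer and winter animals across plates. Space the five calibration sets evenly, and add a sixth at the finish if plasma allows. Scatter about six injections of unspiked pooled plasma through each plate as quality controls, and include extraction blanks.

Afterwards, fit each set by itself as R = a + bC, where R is the area ratio and C the added concentration in micromolar. Weight the nonzero standards by 1/C. For a discovery project, keep a curve if r² exceeds 0.99 and at least six standards fall within 25% of nominal. Passing tells you nothing about whether its slope will hold tomorrow.

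Next, give every animal and control the slope of its nearest retained curve on that instrument, and calculate C = R/b. Do not subtract the intercept, because it includes the squirrel pool's own lipid. This calculation requires negligible blanks. If you switch to standards in 2% albumin, use C = (R − a)/b.

Before comparing seasons, plot slopes and control concentrations against time for both lipid classes. Work out the controls' CV once with only the opening curve and once with the nearest curves. You want at most 25%, with no gradual trend and no steps at curve changes.

Why slopes drift is not established, and yours may prove steady. Merge the curves only if both plots show that, since a merged fit cannot remove a change over time.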